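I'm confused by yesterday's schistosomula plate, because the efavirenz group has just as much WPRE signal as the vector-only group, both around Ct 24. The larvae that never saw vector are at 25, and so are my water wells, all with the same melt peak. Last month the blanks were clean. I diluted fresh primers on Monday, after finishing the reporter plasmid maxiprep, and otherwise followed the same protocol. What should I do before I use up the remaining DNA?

Keep the DNA frozen for now. Water at Ct 25 with the same melt peak means contamination, most likely maxiprep plasmid in Monday's primers, so this plate says nothing about efavirenz.

1. Clean the bench and pipettes with 10% bleach, rinse, and set up away from the plasmid area with filter tips.
2. Run blanks only, comparing all fresh reagents against reactions with Monday's primers, the old water or the old master mix swapped in singly. Discard whatever brings the signal back.
3. If everything amplifies, reorder the primers and borrow clean pipettes.
4. Once blanks are clean, test a little unexposed larval DNA. If it's negative, rerun your samples. If it's positive, the extracts are probably contaminated too, so extract spare larvae with fresh reagents or repeat the exposure.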